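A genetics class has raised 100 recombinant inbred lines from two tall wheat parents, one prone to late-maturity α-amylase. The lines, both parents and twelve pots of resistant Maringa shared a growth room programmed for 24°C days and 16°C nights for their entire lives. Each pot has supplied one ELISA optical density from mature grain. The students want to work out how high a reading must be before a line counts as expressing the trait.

A nonexpressing sample gives a background signal, scattered by roughly multiplicative errors. Its log optical density is therefore y = b + e, where b is the baseline and e is noise with standard deviation s. Expression adds a positive amount, a.

If the noise is approximately normal, background rarely exceeds b + 3s. Controls estimate that boundary provided their own a is zero. Otherwise the boundary shifts to about b + a + 3s, hiding weaker positives.

For tall standards with 7B (LMA-1) resistance, a can become positive when warm growth is followed by a cool shock. The estimate must then come from shocked lines verified to stay low, usually ones such as Hartog and Janz. Evidence from different laboratories is uneven, but subtracting unshocked from shocked log readings measures the shift locally.

This room's program never changed, so no shock contributes to Maringa's signal. The students should use its mean log optical density plus three standard deviations, check this working boundary against both parents, and count lines above it as expressing.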